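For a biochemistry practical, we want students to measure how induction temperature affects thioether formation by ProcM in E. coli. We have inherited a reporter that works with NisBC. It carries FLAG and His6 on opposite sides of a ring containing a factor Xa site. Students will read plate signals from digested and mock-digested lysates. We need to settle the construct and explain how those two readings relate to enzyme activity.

Most people would fit a ProcM leader to the inherited core and treat protease resistance as enzyme activity. Following the signal back to its source shows why that could fail at every temperature.

Capturing one tag and detecting the other counts molecules whose tags are linked. With N molecules and signal k per molecule, the mock reading is M = kN. If a fraction f has a ring and a fraction b of the rest escapes cutting, the digested reading is D = kN[f + (1 − f)b]. Percent resistance is therefore 100D/M = 100[f + (1 − f)b].

The tags seem to cancel with k, but they also affect f, because the enzyme acts on the tagged peptide. An inactive enzyme and an unacceptable tag both give f = 0. FLAG can have this effect with ProcM even when NisBC modifies the same core well.

So first examine the whole region after the leader, linkers included, for concentrated charge near the ring. Then build an HA and His6 reporter, since the more neutral HA can restore cyclization, and try it beside the FLAG version before the class.

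Next, estimate b from a culture without synthetase and from alanine replacements of each ring residue. Because f includes spontaneous closure, also replace serine with threonine, which is less prone to it after dehydration. Lower but lasting resistance points to catalysis.

If resistance remains near 100b, change charged tags first. Only then turn to a natural substrate, checking for 18 Da lost per dehydration and using fragmentation to see rings, which have no mass shift.

Finally, f depends on access to the enzyme, so reassay any later fusion. On phage, use a linker at the cytoplasmic C-terminus of pIII rather than a Sec-exported N-terminal fusion.

Support for the tag choice is narrow. Charge is an unproven explanation with no known cutoff, and the blocked reaction is unidentified. Other enzymes or spacings need their own tag comparison.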